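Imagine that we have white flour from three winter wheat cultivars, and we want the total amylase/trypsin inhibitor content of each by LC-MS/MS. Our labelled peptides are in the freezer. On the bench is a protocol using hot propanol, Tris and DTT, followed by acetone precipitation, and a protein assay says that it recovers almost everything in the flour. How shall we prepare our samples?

Most of us would bet on that protocol. Yet you should expect more ATI from plain ammonium bicarbonate. The protein assay mostly sees gluten, and our inhibitors are a small, salt-soluble minority. The harsh route tends to fall short on 0.19, 0.53 and WASI. Might it win that back on the CM types? No, those come out about the same. And labelled peptides cannot correct for protein that never reaches the digest.

So give 50 milligrams of flour two 30-minute extractions at room temperature, each in half a millilitre of 50 millimolar bicarbonate at pH 7.8. Pool and dry the supernatants. Redissolve in equal parts pH 8.5 Tris and 1-propanol, add standards, reduce, alkylate, dry and digest overnight with trypsin. For each inhibitor, nanomoles in the whole extract times kilodaltons, over milligrams of flour, gives milligrams per gram. Add them up, counting shared peptides only once.

The evidence across laboratories is mixed, so try both preparations on replicate portions of your own flour, and watch 0.19 and 0.53 most closely.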